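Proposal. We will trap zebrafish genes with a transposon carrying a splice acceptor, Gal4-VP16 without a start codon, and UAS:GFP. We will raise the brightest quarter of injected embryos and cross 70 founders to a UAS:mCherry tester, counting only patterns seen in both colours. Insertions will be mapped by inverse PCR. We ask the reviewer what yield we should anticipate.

Review. Enhancer traps will not inflate the count, because they cannot activate the tester.

The design does ask a scarce protein, attached to an arbitrary partner, to generate a visible signal. Such arrangements can fail when the protein has also been weakened, leaving too little activity to detect. That is the probable reason why attenuated Gal4-FF can give no lines in small screens of this type. The failure depends on the attenuation, however, and this vector carries full-strength Gal4-VP16. It is already the default activator for fusion traps, and even its very bright lines show no overt phenotypes.

The ordinary planning figure therefore applies. With the proposed selection, expect about 0.15 lines per screened founder, or roughly ten lines from 70. The authors should proceed as written, updating that rate as their first crosses come in.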